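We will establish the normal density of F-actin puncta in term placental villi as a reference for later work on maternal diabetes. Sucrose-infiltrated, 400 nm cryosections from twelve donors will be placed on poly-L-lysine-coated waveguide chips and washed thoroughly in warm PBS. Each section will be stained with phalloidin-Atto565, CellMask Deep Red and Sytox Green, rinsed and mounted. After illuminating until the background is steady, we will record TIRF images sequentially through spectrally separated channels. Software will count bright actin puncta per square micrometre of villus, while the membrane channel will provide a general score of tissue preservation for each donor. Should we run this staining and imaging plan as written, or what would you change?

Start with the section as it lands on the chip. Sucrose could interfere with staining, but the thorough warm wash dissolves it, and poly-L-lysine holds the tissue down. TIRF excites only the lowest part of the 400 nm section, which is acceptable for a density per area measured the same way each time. What if some label stays behind after rinsing without being bound to actin? A speck on the waveguide would be brightly excited, and the software would count it. Twelve donors would not average that out, since all receive the same stains. It is therefore worth asking whether the counted section needs every dye, and CellMask, which supplies only a general preservation score, could do its job elsewhere.

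That reasoning makes separation cheap, but does not identify a faulty combination. It took experiment to find that, on these chips, phalloidin and CellMask together tend to give dense bright spots, which are absent when phalloidin is used without the membrane stain. Why is unknown, and the evidence is slight, with no estimate of how far counts rise. Extra washing or blocking is not an established cure, while nuclear stains appear to combine cleanly.

Stain the counting sections with phalloidin and Sytox Green only, and move CellMask to an adjacent section on its own chip. Keeping them together risks a falsely high normal density. Before counting, inspect the tissue-free waveguide for spots, which would point to another source.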